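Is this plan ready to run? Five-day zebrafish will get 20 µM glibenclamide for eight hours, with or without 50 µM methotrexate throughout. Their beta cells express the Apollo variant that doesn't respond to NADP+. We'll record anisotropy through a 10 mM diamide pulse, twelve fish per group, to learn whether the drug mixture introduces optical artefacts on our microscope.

Best answer: Yes. Lengthy inhibition is a worry when the drug affects two processes that both feed the signal. With the working sensor, this schedule hides folate-dependent NADPH supply, possibly because methotrexate also stops NAD kinase from expanding the NADP+ pool. That experiment needs the drug confined to the last hour of stress.

The pool may well be affected in your fish too, but your variant can't report it, so your answer can't change. Give both drugs together as planned. Record five minutes of baseline, five of diamide and ten of washout at fixed settings. Flat, overlapping traces would mean no detectable artefact from the mixture.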